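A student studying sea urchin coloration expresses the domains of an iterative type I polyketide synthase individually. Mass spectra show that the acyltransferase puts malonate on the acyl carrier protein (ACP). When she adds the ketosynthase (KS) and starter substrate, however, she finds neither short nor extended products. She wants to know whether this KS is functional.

**Most people would first adjust linkers and incubation conditions. Why might that fail?** An excised ACP can load normally yet give no product with its own active KS, despite such adjustments.

**What belonged in her first assay?** She needed a parallel reaction with naturally free-standing *E. coli* holo-ACP, with holo concentrations matched and loading and KS priming verified. Product there, dependent on KS, would establish competence. Rescue is uncertain outside one bird enzyme, but cheap to test.

**What if both carriers fail?** The question stays open. She should also suspect the KS fragment and assay the intact synthase.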